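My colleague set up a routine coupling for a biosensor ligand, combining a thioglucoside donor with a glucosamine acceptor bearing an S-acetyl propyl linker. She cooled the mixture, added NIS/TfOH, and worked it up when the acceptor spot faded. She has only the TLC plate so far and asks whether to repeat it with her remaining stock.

She should hold off. Premixing exposes the linker's thioester to the promoter, which probably attacks it, so acceptor can vanish while hardly any disaccharide forms. I recommend letting the donor consume the thiophile first. She should treat it alone with AgOTf (3 equivalents) and p-TolSCl (1.0 equivalent) at −78 °C, confirm its disappearance, and then add acceptor and warm to −20 °C. This can bring yields to roughly 70%. Since generality is uncertain, she should check a small batch by mass spectrometry and NMR before scaling up.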